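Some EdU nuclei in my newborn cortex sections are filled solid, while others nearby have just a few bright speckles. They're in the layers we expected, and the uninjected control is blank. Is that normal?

Yes, that's normal. Solid nuclei generally belong to cells that took up plenty of EdU in their final S phase and then stopped dividing. Speckled ones either diluted the label through further divisions or caught the pulse late in S phase, when compact patches of heterochromatin replicate. With the expected layers and a blank control, your staining sounds fine.

For birth dating, count heavily labelled nuclei, commonly those more than half filled, as born around the injection, and score the speckled ones separately. Set that rule before counting and keep the imaging settings constant. Judge each nucleus through a short z-stack, since a single plane can mislead.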